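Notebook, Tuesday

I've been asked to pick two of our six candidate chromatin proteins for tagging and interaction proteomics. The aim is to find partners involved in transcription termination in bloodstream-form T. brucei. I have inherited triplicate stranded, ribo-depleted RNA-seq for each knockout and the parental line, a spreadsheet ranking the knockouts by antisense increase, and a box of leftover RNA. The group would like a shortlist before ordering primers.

My shortlist depends on what that ranking can see. Ribo-depletion favours knockouts that behave like H4v loss, with antisense raised along entire units. One that behaves like base J loss could sit at the bottom, since its local peaks emerge in poly(A) RNA. Depleted libraries carry one to two orders of magnitude more baseline antisense, which probably buries such peaks. Resequencing them wouldn't increase the contrast.

So the primers can wait. I'll make stranded poly(A) libraries from all the leftover samples, plus J-null RNA if I can borrow some. I'll keep the existing data too, because poly(A) alone could lose the broad responders.

For each preparation, I need strand-specific counts in 5 kb windows sliding by 1 kb, expressed per million mapped reads and divided by parental values. After checking sense coverage, I'll rebuild the spreadsheet with four scores per knockout: local and unit-wide change in each fraction. A reproducible increase in any column keeps a candidate eligible. Calling it a termination factor will still take nascent RNA evidence.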